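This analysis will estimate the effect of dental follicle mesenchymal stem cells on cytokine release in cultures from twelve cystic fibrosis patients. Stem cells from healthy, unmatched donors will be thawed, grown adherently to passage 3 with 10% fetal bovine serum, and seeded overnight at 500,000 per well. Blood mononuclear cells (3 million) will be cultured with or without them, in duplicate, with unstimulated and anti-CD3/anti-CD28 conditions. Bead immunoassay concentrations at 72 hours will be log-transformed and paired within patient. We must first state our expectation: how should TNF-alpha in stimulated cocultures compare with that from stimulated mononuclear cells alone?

I start with where the TNF-alpha comes from. Anti-CD3/anti-CD28 drives T cells to release it, and they in turn activate monocytes. The interferon-gamma and TNF-alpha produced also prompt mesenchymal cells to make indoleamine 2,3-dioxygenase and prostaglandin E2, which restrain both sources. One stem cell per six mononuclear cells is within the usual suppressive range, and 72 hours gives that feedback time to work. Growth after thawing should have allowed recovery from freezing, and I see no reason for cystic fibrosis to reverse the response.

Could donor leukocytes or other follicle cells persist and add cytokine? To cancel suppression, they would have to rival the output of three million stimulated mononuclear cells. Lymphocytes are washed away during adherent culture, while macrophages barely divide and are diluted by passage 3. Even 1% contamination would be only 5,000 cells, so I doubt this matters. The donor mismatch is similarly minor, since mesenchymal cells are poor allogeneic stimulators and a three-day alloresponse is small beside polyclonal activation. The unstimulated cocultures would reveal substantial background release.

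I also wonder whether the extra 500,000 cells could exhaust the medium and lower cytokine output nonspecifically. That depends on well size and volume, but it would take marked acidification or cell death to dominate. With adequate medium it is unlikely, and it would affect the explanation for a decrease more than its direction.

I would therefore expect lower TNF-alpha in stimulated cocultures than in stimulated mononuclear cells alone. The mean within-patient log difference, coculture minus alone, should be negative, giving a geometric mean ratio below one. Suppression will probably be partial, with concentrations remaining above unstimulated levels and the size varying among patients and stem cell donors.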